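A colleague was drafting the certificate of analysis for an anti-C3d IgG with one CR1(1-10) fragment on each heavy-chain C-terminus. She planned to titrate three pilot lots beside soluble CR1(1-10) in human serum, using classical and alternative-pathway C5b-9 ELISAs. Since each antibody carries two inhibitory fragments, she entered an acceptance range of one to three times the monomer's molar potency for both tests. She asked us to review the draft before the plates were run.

The alternative-pathway range would reject good lots and could pass clipped ones. These convertases assemble on clustered C3b, where the two tethered fragments probably bind together and gain far more than a doubling. Classical assays show no comparable synergy. She should calculate R = IC50(monomer) / IC50(fusion) for each pathway, in moles of intact protein on the same plate. She can expect about 6-12 in the alternative pathway and about two in the classical. Limits of 4-15 and 1-3, respectively, are reasonable starting judgments until verified lots supply better ones.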